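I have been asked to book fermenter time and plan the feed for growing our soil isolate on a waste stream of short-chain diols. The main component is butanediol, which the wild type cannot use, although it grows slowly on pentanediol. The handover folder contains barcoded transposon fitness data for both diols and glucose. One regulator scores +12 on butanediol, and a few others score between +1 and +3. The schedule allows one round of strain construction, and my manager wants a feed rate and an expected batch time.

Both numbers depend on having a strain that grows well, so I need to settle that first. It is tempting to plan around the +12 knockout. But fitness is roughly log2(final abundance/initial abundance), centered on a typical gene, and here the typical mutant never grew. A barely growing mutant could earn that score. A second repressor might still be blocking another step, and a library with one insertion per cell cannot show me what removing both would do.

I will list the regulators with fitness above 1 and t above 4 on butanediol, then look for one that is strong on pentanediol and flat on glucose. I want its neighboring catabolic genes to score negatively and to complement the leader's likely targets.

Our one construction round must include both in-frame singles and the double, since the partner alone might do nothing. Evidence for such pairing is thin, so replicated curves against wild type on both diols will decide, with a single winning any tie. Then I can measure each diol's depletion in the waste stream and calculate the feed and batch time.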